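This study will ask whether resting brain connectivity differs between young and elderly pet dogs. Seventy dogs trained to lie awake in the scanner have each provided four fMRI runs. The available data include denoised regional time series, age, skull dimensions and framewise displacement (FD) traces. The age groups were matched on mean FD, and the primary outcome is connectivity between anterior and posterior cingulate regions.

Because a trembling dog and one that occasionally jerks can share a mean FD, matching will be supplemented as follows.

1. We will describe each trace by its mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and three Hurst estimates (wfbmesti). A maximal overlap wavelet transform will supply the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
2. Features will be averaged within dogs, standardized, and reduced to principal components. We will compare age groups on both features and components.
3. We will regress five components out of connectivity and test whether the features predict the residuals, using partial least squares with permutations. Components will be added until prediction fails, fixing our covariate set.
4. The age effect will be reported with that set and with mean FD alone, because adjustment may also remove real aging effects.

Support for this approach comes from young adult humans, so we will check that loadings agree between random halves of our dogs.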